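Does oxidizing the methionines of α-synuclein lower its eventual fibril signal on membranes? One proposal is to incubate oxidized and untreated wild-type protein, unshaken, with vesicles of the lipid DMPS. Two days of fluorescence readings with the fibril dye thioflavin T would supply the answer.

One would ordinarily divide the two final readings. But signal is roughly fibril mass so far multiplied by brightness per unit mass. The ratio therefore cannot establish yield, and can shift while either factor changes. On unshaken DMPS, the G51D variant's ratio to wild type moves from below one at 100 h to roughly 50 or more at 400 h. Should oxidized protein also surge, which is not established, delay would pass for suppression. So read for 400 h alongside G51D as a late-rising control, check for fibrils, and then divide.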